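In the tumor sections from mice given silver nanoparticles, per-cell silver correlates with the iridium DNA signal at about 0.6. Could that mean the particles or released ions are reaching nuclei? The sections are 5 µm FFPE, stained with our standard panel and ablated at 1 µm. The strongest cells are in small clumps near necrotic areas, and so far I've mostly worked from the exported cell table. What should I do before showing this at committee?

It could, but that correlation doesn't show nuclear entry. A 5 µm section is ablated through its full depth, so silver above, below or beside a nucleus can land in the same pixels.

My best bet is that macrophages near necrosis have collected both particles and dead cell DNA, or that particles are trapped among condensed nuclei and debris. Merged cell masks could add to this, as could cell size if you exported summed counts.

Start with the raw images. Overlay silver, iridium, the masks and F4/80 or CD68 if available, for about twenty top cells and some typical ones. Look for silver in cytoplasm, in debris or centered on intact nuclei. Specks in many unrelated channels suggest contamination. Check that silver 107 and 109 are roughly equal, and that an identically stained untreated tumor is negative.

Then recalculate a Spearman correlation for each mouse using mean intensities, with and without the clumps and necrotic margins. Compare shrunken nuclear masks with surrounding cytoplasmic rings. If the relationship disappears, those regions were driving it.

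For committee, show the overlays and both analyses, and say that silver is associated with DNA-rich regions near necrosis, with subcellular location unresolved. Propose electron microscopy with elemental analysis to test for nuclear particles. IMC can't distinguish particles from ions, and FFPE processing may remove or move soluble silver.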